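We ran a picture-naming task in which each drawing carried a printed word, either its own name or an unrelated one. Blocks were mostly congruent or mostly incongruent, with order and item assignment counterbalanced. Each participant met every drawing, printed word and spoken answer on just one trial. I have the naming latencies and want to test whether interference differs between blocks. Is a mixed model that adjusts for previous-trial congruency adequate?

Yes, it is. When a few distractors recur, each can retrieve the response from its last appearance, and unequal rates of matching responses can mimic a block difference in control. Your words appear only once, so there is no earlier response to retrieve. Evidence for that mechanism is mixed, and you should check for it if you ever reuse words.

Here, fit correct latencies with `congruency * block_type + congruency * previous_congruency`, including participant and item random effects. Report the congruency-by-block estimate with its confidence interval.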